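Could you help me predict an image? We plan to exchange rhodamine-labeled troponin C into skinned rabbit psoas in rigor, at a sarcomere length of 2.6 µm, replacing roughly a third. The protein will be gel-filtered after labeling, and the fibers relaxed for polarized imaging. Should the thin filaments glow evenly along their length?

Most people would worry about free dye staining the fiber, but your gel filtration deals with that. I'd think instead about the fact that identical sites sit in unequally crowded surroundings. Anything delivered by diffusion tends to miss the most enclosed targets. In chromosome mapping, for instance, a DNA-cutting enzyme that works in thin slices of fixed tissue digests thick ones poorly, possibly because it can't get inside.

Your thin filaments are fairly exposed in the I-band, but in the A-band they lie among thick filaments and attached heads. The A-band portion may therefore look dim, which you could mistake for missing troponin or altered structure.

So expect a brighter I-band. Subunits exchanged in rigor can incorporate preferentially outside overlap, probably through easier access, although not every lab finds this. Check by measuring your point spread function and fitting the profile twice, once with uniform labeling and once with a density for each region. For structure, use the four excitation and emission polarization combinations to calculate the orientation parameter P2, which is normalized for intensity. In relaxed fibers it should be flat, however uneven the glow.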